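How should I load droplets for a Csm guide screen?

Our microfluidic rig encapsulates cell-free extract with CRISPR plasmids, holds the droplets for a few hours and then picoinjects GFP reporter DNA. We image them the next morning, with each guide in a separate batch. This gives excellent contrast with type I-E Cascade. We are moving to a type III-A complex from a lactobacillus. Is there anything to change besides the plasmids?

Yes, skip the delayed injection and encapsulate the reporter with all the other plasmids. Keep the mixture cold until loading so that expression starts together.

Your holding period pre-expresses the effector. Cascade represses more strongly after that treatment, whereas an active Csm complex can lose all visible repression. Every batch could come out bright, and you would blame the guides. The reason for this difference is unknown.

Also put several targets near the beginning of the GFP message, since a functional complex may leave fluorescence unchanged at a distant site. Avoid flanks complementary to the crRNA's repeat-derived tag, which block Cas10 activation.

Make nontargeting, template-strand and extract-only batches too. Subtract the extract-only intensity from the others, then divide each by the corrected nontargeting intensity. Expect about one for the template-strand guide. Repeat with three independent preparations.

This advice has a slim basis in closely related systems, so verify it in droplets. Once a guide represses, try both loading schemes, each with its own nontargeting batch, and restore the injection only if repression survives.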